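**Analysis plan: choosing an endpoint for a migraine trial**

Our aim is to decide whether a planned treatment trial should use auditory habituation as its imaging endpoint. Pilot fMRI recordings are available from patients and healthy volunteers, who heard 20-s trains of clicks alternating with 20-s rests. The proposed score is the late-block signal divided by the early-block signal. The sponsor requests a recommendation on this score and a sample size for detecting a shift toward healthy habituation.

The clicks come close enough together for their undershoots to accumulate, so this ratio can differ between people who habituate identically. Before sizing the trial, we will extract transient (4–6 s), sustained (12–20 s) and post-block offset (26–30 s) amplitudes, timed from train onset. We will compare sustained responses in offset-matched subgroups and fit `sustained ~ group + transient + offset`. Only a gap persisting with comparable transients and offsets will inform the sample size. Otherwise, we will report the endpoint as unvalidated, noting that adjustment can also conceal real habituation differences.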